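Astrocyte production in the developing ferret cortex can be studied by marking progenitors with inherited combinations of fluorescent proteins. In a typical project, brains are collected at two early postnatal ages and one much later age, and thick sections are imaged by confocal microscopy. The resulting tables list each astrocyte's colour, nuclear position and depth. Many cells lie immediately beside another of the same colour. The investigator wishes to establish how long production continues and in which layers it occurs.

Measure division directly, and score adjacent sisters, or doublets, as a separate feature. Their abundance reflects both the rate at which pairs form and the time they take to part. In mouse cortex, formation and separation slow together, leaving about 20% of labelled astrocytes in doublets from postnatal day 4 to day 21, by which time division is almost absent. Counting pairs as births can therefore make production seem to last far too long.

1. Assign sisters by shared rare colour and proximity. Start with combinations below 2% frequency and distances below 600 µm, then recalibrate the distance from the spread of the rarest labels in ferret.
2. Measure the mean nuclear diameter, which is about 6 µm in mouse. Classify sisters closer than this in three dimensions as doublets.
3. For each animal, calculate 100 × cells in doublets / labelled astrocytes scored. Include an age after proliferation has ended to expose any lasting fraction.
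4. At both early ages, give EdU either 24 or 48 hours before fixation and measure distances between positive sisters. Wider spacing after the longer delay indicates movement. Narrower spacing in older animals at the same delay indicates slowing.
5. Stain for Ki67 and score both paired and unpaired cells. A negative doublet is not cycling, although that alone does not reveal when it formed.
6. Compare the depths of doublets and EdU-positive pairs. They should match if doublets are recent. In mouse, doublets occur throughout the cortex, whereas EdU-positive pairs favour the upper layers.

Base the duration and location of production on EdU or Ki67. The mouse percentage rests on limited evidence and varies with the distance threshold, and stalling is inferred from fixed tissue. Neither that value nor the mouse timetable should be assumed for ferret, where steps 3 to 6 provide the necessary check.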